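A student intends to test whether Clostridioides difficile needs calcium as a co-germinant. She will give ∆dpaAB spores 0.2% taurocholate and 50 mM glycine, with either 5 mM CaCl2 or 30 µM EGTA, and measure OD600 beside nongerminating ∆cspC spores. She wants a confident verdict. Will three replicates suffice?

Settling might mimic germination, but the ∆cspC wells account for it. The harder problem is an exhaustive removal interpreted as a selective one. Where functions share a part, they fail together, and replication repeats the misattribution. Thus, clipping a protein's binding motif can also hinder its essential phosphorylation, making a moderate affinity loss look total.

Here EGTA removes trace calcium too, so any number of replicates would make the signal seem indispensable.

Germination appears to require low-micromolar calcium, probably as a cofactor, far less than co-germinant action takes. She should use ordinary buffer with no added calcium, and choose enough replicates to distinguish its expected 10–15% hourly drop from settling. Depletion belongs in a separate 0–50 µM EGTA titration. At the lowest blocking dose, she should compare no addition, EGTA, equimolar CaCl2 and both, seeking rescue without stimulation by calcium alone.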